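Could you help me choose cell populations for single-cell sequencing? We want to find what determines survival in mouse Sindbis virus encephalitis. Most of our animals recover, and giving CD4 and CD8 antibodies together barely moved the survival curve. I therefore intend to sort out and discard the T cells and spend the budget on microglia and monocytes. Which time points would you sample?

Before discarding T cells, repeat the challenge with anti-CD4 alone and anti-CD8 alone alongside combined and isotype groups, powered for the single depletions. An unbalanced response can kill animals that would survive losing both subsets, so your sort could exclude the cells you need. This happens in some settings and not in others, so check yours. Compare survival with corrected log-rank tests, follow daily weights, and measure brain virus at three weeks under continued depletion. Sequence where the groups begin to diverge, keeping T cells unless confidence intervals exclude meaningful effects for every depletion.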